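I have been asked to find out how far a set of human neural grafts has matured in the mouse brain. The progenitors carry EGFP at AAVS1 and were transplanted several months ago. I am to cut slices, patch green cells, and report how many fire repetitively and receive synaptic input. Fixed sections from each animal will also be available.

I expect some green cells to be progenitors or glia, but which neurons will fail to be green? Even AAVS1 reporters can shut down during neuronal differentiation, so I could miss mature cells and understate both firing and connectivity. Evidence on how often this happens is thin, so I need my own count. I will mark cells positive for human nuclear antigen and NeuN without looking at EGFP, then score their native fluorescence. If many are too faint to target, I will also patch dark cells, filling them to confirm human origin afterward.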